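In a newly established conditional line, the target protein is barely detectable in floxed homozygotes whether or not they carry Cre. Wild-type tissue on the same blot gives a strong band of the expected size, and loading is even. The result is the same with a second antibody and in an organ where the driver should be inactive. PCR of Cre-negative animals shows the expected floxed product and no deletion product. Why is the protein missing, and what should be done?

The floxed allele is most likely a severe hypomorph or null, disrupting expression without any Cre. My best bet is a retained selection cassette. An intronic neo cassette can divert splicing, and a knockout-first allele such as tm1a is designed to truncate the transcript until Flp removes its trap. An insertion can also damage a splice site directly. The Atf4 floxed allele MGI:4360510 appears to be null because its cassette disrupts the first splice donor, though this is not certain for every stock or tissue. All of these can give the expected floxed genotyping band. Your controls argue strongly against a blot problem, leaky Cre or germline deletion.

Check the exact allele designation and targeting map, then run PCR for neo, lacZ and the cassette junctions. Sequence across each insertion and align it with wild type, including the splice sites of noncoding exons, since removing a cassette may not repair a damaged junction. If an FRT-flanked cassette is present and the splice sites are intact, cross to a germline Flp deleter such as FLPo, confirm excision and breed Flp out. Don't use Cre for this, as it can remove the critical exon too. Ask the repository about an already converted tm1c line first, which could save months.

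If there is no cassette, the next possibility is a loxP insertion disrupting a splice site, promoter or enhancer. After that comes an unintended targeting change, such as a frameshift, duplication or donor concatemer. Sequence the whole targeted region and beyond both homology arms, ideally with long reads, and run RT-PCR across the floxed exons alongside qPCR on either side. Abnormal products indicate missplicing, while transcript loss only downstream suggests premature termination. Uniformly low RNA suggests impaired transcription or nonsense-mediated decay. Normal RNA levels should send you to the coding sequence and translation start.

These faults generally require an independent founder, another allele or a remake, with tissue-targeted knockdown as an alternative. For a redesign, place the loxP sites at least 150 to 200 bp from the exon boundaries and outside conserved elements.

Meanwhile, pause the experimental crosses, since the Cre-negative animals are also deficient and cannot serve as normal controls. The line may still be useful as a whole-body hypomorph or knockout, bred from heterozygotes and compared with wild-type littermates. Before resuming conditional work, confirm that Cre-negative homozygotes of the corrected line have wild-type protein levels, and that Cre removes the protein only where expected.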